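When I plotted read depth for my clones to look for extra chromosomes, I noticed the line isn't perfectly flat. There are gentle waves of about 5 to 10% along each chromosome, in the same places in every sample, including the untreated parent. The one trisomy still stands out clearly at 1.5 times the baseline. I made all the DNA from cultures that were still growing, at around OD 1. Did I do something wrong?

No, you did nothing wrong. Those waves are almost certainly replication timing. In a growing culture, some cells are partway through S phase, so regions near early origins are present in slightly more copies than regions that replicate late. The timing is much the same in every clone, which is why the parent shows the same pattern.

Your data are fine for counting chromosomes. A gain or loss in a diploid shifts depth by 50%, far more than the waves do, and your trisomy is right where it should be.

- For whole chromosomes, divide each chromosome's median depth by the genome-wide median. Expect about 0.5, 1 and 1.5 for one, two and three copies.
- For flatter plots or smaller changes, calculate depth in 5 to 10 kb windows, scale each sample to its own median and divide by the parent, masking rDNA, transposons and subtelomeres. This also cancels any shared GC bias from library preparation.
- For future preps, harvest saturated cultures, where few cells are replicating.

There is no need to resequence. If you want to confirm the explanation for a figure, overlay a published replication timing profile. In budding yeast, the peaks should fall at early origins, including those around the centromeres.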